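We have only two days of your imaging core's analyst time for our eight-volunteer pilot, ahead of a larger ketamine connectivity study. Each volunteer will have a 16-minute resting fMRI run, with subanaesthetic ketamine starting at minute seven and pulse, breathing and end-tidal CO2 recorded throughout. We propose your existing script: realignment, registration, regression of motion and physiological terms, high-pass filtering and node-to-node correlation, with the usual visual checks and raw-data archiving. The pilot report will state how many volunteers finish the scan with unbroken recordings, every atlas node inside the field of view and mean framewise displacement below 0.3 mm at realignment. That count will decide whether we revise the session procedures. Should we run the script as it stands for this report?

Your report rests on three things: unbroken recordings, atlas coverage and mean framewise displacement. What matters is whether the script could misjudge any of them, particularly once ketamine starts.

The step that first gives me pause is the high-pass filter, because a drug effect that builds over minutes and persists is the kind of slow change it removes. Physiological regression could also take out drug-related signal, since ketamine can shift pulse, breathing and CO2. Both could distort a comparison of connectivity before and during infusion. However, neither reaches your count. Displacement comes from realignment, before either step, coverage depends on slice placement and registration, and continuity can be read from the raw recordings.

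Next, displacement may not mean quite the same thing on both sides of minute seven. Altered breathing can produce apparent head motion through small field changes, and seven quiet minutes can dilute nine restless ones. For example, 0.15 mm before infusion and 0.40 mm afterwards would average about 0.29 mm and pass. But your criterion is the mean as measured at realignment, and the script supplies the parameters for exactly that. You are not claiming that every period was still or attributing movement to the drug.

Finally, poor registration could make a node seem inside the field of view when it is outside, but that is what the usual visual checks would reveal. A volunteer who stops early simply counts as not finishing, whether or not the script can process the shortened run.

The filtering and regression choices belong to the design of the larger study, and the archived raw data keep them open. Changing them now would spend your two analyst days without altering the count. Yes, run the script as it stands for this report.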